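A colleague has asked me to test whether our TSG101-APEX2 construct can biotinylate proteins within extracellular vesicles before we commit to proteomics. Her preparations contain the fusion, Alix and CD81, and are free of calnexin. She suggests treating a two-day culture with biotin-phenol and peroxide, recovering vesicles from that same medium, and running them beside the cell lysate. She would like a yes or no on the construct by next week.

A quick "no" could condemn a perfectly good construct. Her plan is likely to give a smear from cells and an empty vesicle lane, which we would misread as the enzyme being inactive once packaged. Vesicles dispersed in culture medium can simply fail to label. Dilution may be responsible, though peroxide consumption and radical quenching have not been excluded.

A fair test means pelleting before labelling. I'll collect untreated 48-hour medium made with vesicle-depleted serum, clear it (300 × g for 10 minutes, 2,000 × g for 20), concentrate it roughly tenfold by ultrafiltration, and make two polymer pellets.

Both stay unlysed and undisturbed under 500 µM biotin-phenol for half an hour. Only one gets the minute in 1 mM H2O2. After quenching and washing with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, I'll lyse them in RIPA plus quenchers and probe about 25 µg of each with streptavidin-HRP.

Experience with this approach is too limited to promise success for TSG101. A clear peroxide-dependent smear will be my yes.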